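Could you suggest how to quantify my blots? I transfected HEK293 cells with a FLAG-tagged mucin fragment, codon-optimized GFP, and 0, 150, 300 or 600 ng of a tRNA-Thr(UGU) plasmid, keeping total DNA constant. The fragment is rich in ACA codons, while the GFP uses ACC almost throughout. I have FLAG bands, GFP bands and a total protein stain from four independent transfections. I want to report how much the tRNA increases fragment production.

Normalize FLAG to the total protein stain, and report GFP as a second outcome. Threonine tRNAs are scarce in HEK293 cells, and extra tRNA-Thr(UGU) can raise optimized GFP even though it nearly lacks ACA. Decoding rules therefore cannot establish that your control is neutral. If GFP tripled, dividing by it would make a sixfold gain look twofold.

For each lane, calculate FLAG/stain and divide by the same ratio at 0 ng. Repeat for GFP/stain. Average your four transfections, since the stain does not correct for delivery. Use GFP as a denominator only if it stays flat across doses.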